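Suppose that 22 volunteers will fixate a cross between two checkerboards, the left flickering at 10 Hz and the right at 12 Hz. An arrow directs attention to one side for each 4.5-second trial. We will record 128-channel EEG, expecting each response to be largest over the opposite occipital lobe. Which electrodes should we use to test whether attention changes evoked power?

We know where the signal should be large, but our question concerns where it changes. These places must coincide if a manipulation multiplies the whole pattern by one factor. If it reshapes the pattern, the summit may hardly move while the margins rise.

Here the pattern is the flicker response across the scalp, and the manipulation is attention. Its effect can lie ipsilateral to the stimulus even though the response peaks contralaterally. Attention may broaden the response, although that explanation is untested. Taking the strongest electrodes, even with conditions pooled, could therefore lead us to report that attention does nothing. Since contralateral gain also occurs, both hemispheres need searching.

Subtract each volunteer's unattended power map from the attended one, separately for each checkerboard, and run a cluster-based permutation test over all electrodes. Define about seven neighbours per electrode, connected across the midline. Threshold paired t-values at p < .05 and sum adjacent values of the same sign. Randomly flip the signs of whole participant maps at least 1,000 times, saving the largest absolute cluster sum each time. Compare the observed absolute sums with that distribution's 95th percentile, tightening the criterion to correct for the two tags.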